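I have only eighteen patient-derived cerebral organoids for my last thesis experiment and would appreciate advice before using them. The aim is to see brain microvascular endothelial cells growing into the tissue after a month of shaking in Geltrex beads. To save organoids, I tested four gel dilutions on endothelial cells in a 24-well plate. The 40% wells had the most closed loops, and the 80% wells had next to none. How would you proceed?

Most people would take the dilution with the most loops, or thicken it a little for safety. Either choice risks your scarce samples, since beads come apart easily even at 60%.

Use 80%. Your wells lacked the surface on which the vessels will develop. A bead ferries the cells only until it degrades and the enlarging organoid reaches them. They then join up across the tissue and push into it.

On day 8, give each organoid 25 µL of an ice-cold mixture of four parts Geltrex and one part cells at 10 million per mL. Allow it to gel for 30 minutes at 37°C and transfer gently to nonadherent plates. Culture in 1:7 endothelial to organoid medium with 50 ng/mL VEGF, moving from static expansion to maturation at about 85 rpm after three days.

Support for the exact cutoff is thin. If you can borrow control organoids, rehearse with 80% and its neighbors at matched cell density, checking bead survival, CD31 networks and sectioned ingrowth. Soften the gel only if networks disappoint and the softer beads last.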